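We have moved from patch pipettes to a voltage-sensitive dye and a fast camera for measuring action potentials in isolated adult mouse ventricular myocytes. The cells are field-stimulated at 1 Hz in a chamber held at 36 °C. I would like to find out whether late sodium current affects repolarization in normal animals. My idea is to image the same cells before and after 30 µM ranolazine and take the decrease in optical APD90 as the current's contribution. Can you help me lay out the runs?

A quick run would probably show no decrease, and you would wrongly conclude that late current contributes nothing. Expect this concentration of ranolazine to lengthen mouse APD90 however you record it. It does inhibit late current, but actions on other currents presumably outweigh that, even with hardly any IKr present.

Build the experiment around the more selective blocker eleclazine. Assign separate chambers from each isolation to 10 µM eleclazine, 30 µM ranolazine or vehicle. Keep timing and illumination identical so that vehicle reveals any drift. Image each cell at baseline and once the response settles, divide its change in APD90 by its baseline value, and multiply by 100. Keep some cells for voltage clamp to establish that both treatments reduce late current.

Eleclazine should shorten APD90 in your normal cells, which would support a contribution from basal late current. Lengthening with ranolazine alongside confirmed block would point to extra targets, without identifying them.

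Start with a few preparations to gauge the size of each response, because the available evidence supports direction better than magnitude.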